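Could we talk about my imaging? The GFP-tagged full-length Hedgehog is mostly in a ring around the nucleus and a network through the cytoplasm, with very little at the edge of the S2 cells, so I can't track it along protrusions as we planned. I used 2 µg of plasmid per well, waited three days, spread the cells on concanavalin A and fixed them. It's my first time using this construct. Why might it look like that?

That ring and network are almost certainly the nuclear envelope and endoplasmic reticulum. Some Hh normally sits there, and three days of strong expression can overwhelm its folding and processing, but first check where your GFP is. Hh cleaves itself in the ER, so a tag at the very C terminus follows the precursor and discarded fragment rather than the ligand. You need GFP within the signalling portion, upstream of the cleavage site, with both lipid attachment sites intact.

An anti-GFP blot will help: expect about 70 to 75 kDa for precursor and 46 kDa for tagged ligand. The tagged C-terminal fragment runs only slightly above the ligand, so read the blot alongside your map. If precursor dominates, try 0.1, 0.25 and 0.5 µg per six-well dish well, topped up with empty vector, and image dim cells at 24 to 48 hours in medium with serum.

Cleavage also needs cholesterol, which S2 cells cannot make, and even with serum they can run short, leaving precursor in the ER. Try a cell culture cholesterol concentrate at 1× from the end of transfection onward, and check for more ligand on the blot.

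Fixation also destroys thin protrusions, so image live after 30 to 60 minutes on concanavalin A, with a red membrane marker, using TIRF or confocal at the coverslip.

To reveal a faint surface pool, stain live cells with anti-GFP on ice for 30 minutes, then wash and fix in 4% formaldehyde without detergent. If the tag is misplaced, the same stain with anti-Hh on untagged protein will keep you going while you reclone.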